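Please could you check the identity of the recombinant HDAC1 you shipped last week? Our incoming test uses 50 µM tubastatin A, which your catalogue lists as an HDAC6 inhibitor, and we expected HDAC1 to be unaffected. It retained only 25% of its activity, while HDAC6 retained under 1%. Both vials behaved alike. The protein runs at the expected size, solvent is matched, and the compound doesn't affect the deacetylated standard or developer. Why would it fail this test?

Your result is what we would expect from genuine HDAC1, because 50 µM tubastatin A is too high to be selective. Its IC50 is roughly 15 nM for HDAC6 and 16 µM for HDAC1. At 50 µM, that predicts roughly 25% activity remaining for HDAC1 and well under 1% for HDAC6, just as you found. Nothing here suggests a problem with either vial.

For your incoming test, we suggest 0.3 to 0.5 µM tubastatin A. This is near the geometric mean of the two IC50 values, where the enzymes are easiest to tell apart. HDAC1 should retain about 90% or more of its activity, while HDAC6 should fall to around 10% or less. Keep the solvent matched, preincubate for 15 minutes, and use a fixed substrate concentration at or below its Km. Since IC50 values shift between assays, run a dilution series from 1 nM to 100 µM on verified lots of both enzymes before setting your acceptance limits.

For a complementary check, 5 to 10 µM entinostat should strongly inhibit HDAC1 and spare HDAC6. It binds slowly, so preincubate for about an hour.

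These inhibitors will not reliably distinguish HDAC1 from HDAC2 or HDAC3. If your quality system requires formal proof of identity, use an HDAC1-specific western blot or peptide mass spectrometry. Otherwise, you can go ahead with the protein once it passes at the lower concentration.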